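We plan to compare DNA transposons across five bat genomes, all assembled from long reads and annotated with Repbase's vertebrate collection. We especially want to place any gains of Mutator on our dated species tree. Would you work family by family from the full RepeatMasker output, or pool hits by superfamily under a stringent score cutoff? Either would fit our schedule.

Notice that all five annotations take their categories from one source. When samples are named by matching a shared reference, an error in that reference recurs wherever the matching sequence does, and the repetition looks like corroboration. A high score shows only that the match is close.

Suppose one consensus is wrongly filed under Mutator. Its best-preserved copies will clear your cutoff, and if they occur in two sister bats you will draw a convincing gain on their branch. I can't say that this will happen in your species, but Repbase's zebrafish Mutator entries lack transposase support, as do earlier mammalian assignments.

Work family by family, then, because a library's classification can be mistaken and has to be checked against the transposase before you count. Retrieve each contributing consensus and translate all six frames. Compare these with diverse trusted Mutator proteins, plus hAT and P, keeping the entries under test out of the references. Use MUSCLE profile alignment to see whether the three catalytic DDE residues and surrounding blocks line up. Also search each assembly by tBLASTn, with one transposase per known Mutator clade, and vet those hits likewise. Map only validated families onto the tree. A bat with none should be scored "none confirmed" rather than absent, with its raw count footnoted.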